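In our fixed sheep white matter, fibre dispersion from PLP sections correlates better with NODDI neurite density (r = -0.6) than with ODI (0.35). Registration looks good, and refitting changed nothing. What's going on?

My best bet is that your histological dispersion is standing in for fibre density. Coherent tracts are often densely myelinated, whereas fanning white matter is looser, so even accurately measured dispersion can track neurite density better than ODI. Refitting NODDI wouldn't touch that.

To check this in your tissue, calculate PLP area fraction or optical density in the same patches and plot it against dispersion. Then regress each NODDI map on both stain measures together. If density is responsible, dispersion's link to neurite density should shrink while its link to ODI remains. You can also run that regression on each shell's direction-averaged signal. Greater dispersion and lower density both reduce anisotropy, but dispersion leaves this average unchanged, so its adjusted slope should be near zero.

The staining can exaggerate the overlap. In tightly packed white matter, PLP staining merges and the analysis follows smooth bundle outlines. In looser tissue, it picks up individual fibres, gaps and background noise, all of which broaden the orientation distribution. Overlay the estimated orientations on a dozen dense and sparse patches. If they follow holes or background, mask those out, reject pixels with weak gradients and bring the kernel down to about a fibre's width. Saturated staining needs thinner sections or less antibody.

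The next candidate is section geometry. Fibres cut across look dispersed in 2D even when their true ODI is low, which weakens the correlation you expected. Repeat the comparison using only voxels whose principal diffusion direction is within about 25° of the section plane. If agreement with ODI improves, project the fitted distribution into that plane and use the same dispersion statistic for both.

NODDI's single Watson distribution also handles crossings and flat fans poorly. Colour the scatter plots by region and animal, and erode the grey matter border. If the neurite density relationship disappears within regions, shared anatomy is probably driving it. If ODI fails mainly in fans or crossings, try Bingham-NODDI or spherical deconvolution, respectively.

Before interpreting the gap, bootstrap the difference in correlation magnitudes by animal or large tissue block, since neighbouring voxels exaggerate your sample size. Should it remain unexplained, hand-trace fibres in about twenty patches, blind to the MRI, to establish whether the automated dispersion deserves your trust.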